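In Pseudomonas, the gene just ahead of the essential lolB resists clean deletion, yet it can be replaced by a resistance cassette pointing the same way. Possibly the deletion also removes something that keeps its essential neighbours expressed. The gene then looks indispensable on their account.

I also read about SPPL2c, a membrane protease that raises the level of a partner protein. Mutating a catalytic aspartate ends the effect, which seems to implicate cleavage. But those aspartates also help to hold the partner, and a different noncutting mutant still protects it.

Both changes apparently take away more than was intended, and the intended target gets the blame for everything. Now for my own job.

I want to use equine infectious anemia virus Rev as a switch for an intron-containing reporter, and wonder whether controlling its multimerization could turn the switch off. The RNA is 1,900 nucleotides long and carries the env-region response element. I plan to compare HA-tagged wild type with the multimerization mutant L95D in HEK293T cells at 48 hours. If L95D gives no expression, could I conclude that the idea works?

I would be trusting one alteration to do one thing. L95D is my deletion or my aspartate mutant, and multimerization is what I mean to remove. The counterpart of the neighbouring genes, or of the grip on the partner, is already known: L95D also disrupts nuclear localization. Rev has to collect its RNA in the nucleus, so this mutant fails even on transcripts that tolerate poor multimerization. I could end up building a switch around an interaction that my short reporter hardly needs.

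So I could not conclude that. I will fuse an SV40 nuclear localization signal to the C-terminus of L95D, and also try E109K, which localizes normally but keeps some self-association. I will check both by immunofluorescence and co-immunoprecipitation. The fusion only partly restores localization, so a modest drop will be ambiguous. Since dependence tends to grow with transcript length, I will repeat the test on each RNA that I want to switch.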